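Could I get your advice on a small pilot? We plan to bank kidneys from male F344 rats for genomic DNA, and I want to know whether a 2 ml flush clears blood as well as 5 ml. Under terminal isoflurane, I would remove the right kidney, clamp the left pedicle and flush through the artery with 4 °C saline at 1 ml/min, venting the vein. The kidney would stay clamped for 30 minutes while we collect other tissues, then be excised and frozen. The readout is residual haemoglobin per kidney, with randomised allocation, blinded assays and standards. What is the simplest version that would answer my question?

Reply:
The first thing to check is whether 2 ml is a credible contender. An adult rat kidney weighs around a gram and holds perhaps 0.1 to 0.2 ml of blood, so your smaller flush already supplies ten or more vascular volumes. Cold saline can constrict vessels and leave patches uncleared, which the longer flush might improve, and that is exactly the difference your assay should detect. With the vein vented, the extra fluid drains out instead of diluting the animal's circulation.

The half hour in the body deserves more thought, since blood returning after the flush could erase a real difference. The left renal vein receives adrenal and gonadal tributaries, and small vessels reach the capsule and ureter. However, the pedicle stays clamped and the open vein gives any backflow an easy exit. Collateral seepage should be slight, and whatever occurs will also occur during banking, so it belongs in the comparison. Bloody effluent pooling around the kidney is the likelier nuisance, because anything dried or clotted on its surface would count as retained haemoglobin.

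The kidney will also rewarm while it waits. That would matter for RNA or metabolites, but genomic DNA tolerates 30 minutes of ischaemia well. Nor would red cells breaking open hide residual blood, since their haemoglobin remains in the organ you homogenise. Haemoglobin does not directly track adherent white cells, which carry blood's DNA, but it suits your stated question about relative clearance.

I would run the two arms as you describe, with about five rats each, drawn from animals already destined for the bank. Rinse and blot every kidney identically before freezing, and assay the right kidneys you are already removing as unflushed references. Decide beforehand what gap is negligible, say five percentage points of the unflushed value, and adopt 2 ml if the confidence interval for the difference stays within it. I am fairly confident this will answer your question, and I expect the smaller volume to suffice.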